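To detect ketones in natural organic matter, chemists convert them to amines that a mass spectrometer can recognise. Weak labelling seems to call for more reagent, but a large overdose also labels weakly, for reasons still unknown. Whenever a response has a peak, a poor result alone cannot reveal which side of it you are on.

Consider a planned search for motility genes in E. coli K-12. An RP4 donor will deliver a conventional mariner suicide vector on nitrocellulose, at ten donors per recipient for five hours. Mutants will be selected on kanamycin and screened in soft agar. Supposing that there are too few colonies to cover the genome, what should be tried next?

The disappointing result would come from a single, already generous dose. If that dose is past the optimum, raising it deepens the loss. With donors as the reagent and mutants as the labelled product, moving to fifty donors per recipient could reduce coverage further.

Unlike the chemistry, this overdose has a known cause and a specific defence. Conventional suicide vectors lack entry exclusion, so recipients can be killed by successive matings. Expressing RP4 trbK from the transferred DNA protects them.

Insert trbK into the transposon with a recipient-active promoter and ribosome-binding site. Compare it with the original at 1:1 and 10:1, in triplicate, counting mutants and measuring survival against donor-free controls. If deaths continue, lower the ratio or shorten the mating. Tune transposase expression only once survival is secure.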